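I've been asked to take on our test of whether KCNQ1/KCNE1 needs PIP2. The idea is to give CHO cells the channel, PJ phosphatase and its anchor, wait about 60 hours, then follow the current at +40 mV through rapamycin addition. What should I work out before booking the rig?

These traces come from cells that have spent days with enzyme and anchor, which together nearly eliminate this current without rapamycin. An after/before ratio misses that. Labs disagree, and channels differ, so I'll check ours.

I need dead-PJ-plus-anchor cells with equal DNA and expression time. I'll patch by fluorescence, keep near-empty traces, and compare drug-free current per picofarad two minutes after break-in.

If the groups match, I'll compare their time-matched rapamycin ratios. If active is lower, I'll report the gap and interpret ratios only for what survived.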